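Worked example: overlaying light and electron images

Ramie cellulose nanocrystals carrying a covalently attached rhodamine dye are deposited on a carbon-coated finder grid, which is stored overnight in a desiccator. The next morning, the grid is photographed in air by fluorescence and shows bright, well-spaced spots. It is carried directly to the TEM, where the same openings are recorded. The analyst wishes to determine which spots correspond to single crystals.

A hasty assessment would wrongly reject these images because nothing was added to hold the crystals still. That objection applies when fluorescence is recorded on a wet grid. Evaporation before TEM can then drag particles into new positions and clusters, destroying the correspondence. GFP, which loses much of its brightness on drying, encourages that order of work, and deposition in about 1% gelatin is the remedy.

Here the grid spent the night in a desiccator before either image was taken. Any rearrangement had already finished, the dye remained bright, and no liquid touched the specimen afterward. Both instruments therefore viewed the same arrangement, and the ordinary overlay is appropriate.

Identify each opening from its finder marks, and align the images for rotation, scale and any mirror reversal. Select spots away from the bars, which can contribute background, and verify that adjacent spots form the same pattern as adjacent particles. Finally, count the rods at each position in the electron micrograph. Light microscopy resolves about 200 nm at best, so even a compact spot may contain several.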